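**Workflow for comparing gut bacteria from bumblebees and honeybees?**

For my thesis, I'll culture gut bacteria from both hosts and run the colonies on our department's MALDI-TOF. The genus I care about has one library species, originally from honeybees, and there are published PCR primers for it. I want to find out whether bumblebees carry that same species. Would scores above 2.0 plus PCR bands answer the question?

They wouldn't settle it, because a close relative might pass both tests and make two species look like one shared between hosts. This happens in *Streptobacillus*, where one sister lineage can score as *S. moniliformis*, the genus's only entry in Bruker's DB 5627, and amplify with supposedly specific primers. Even there, results aren't consistent across labs. Whether your bee bacteria behave similarly needs checking.

Start with several high scorers from each host and a sequence-confirmed control. Read nearly the full 16S gene and compare it with type strains. Don't treat 98% identity as proof, since separate species can be that similar. Close matches support those particular isolates without showing that your library can exclude relatives.

Next, concatenate housekeeping genes appropriate to your genus (*Streptobacillus* work uses *groEL*, *recA* and *gyrB*) and run a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates. Resolve unclear placements by average nucleotide identity, calculated both ways, with 95–96% as the dividing line.

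Use genus names meanwhile, and claim a shared species only when sequences from both hosts fall within it.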